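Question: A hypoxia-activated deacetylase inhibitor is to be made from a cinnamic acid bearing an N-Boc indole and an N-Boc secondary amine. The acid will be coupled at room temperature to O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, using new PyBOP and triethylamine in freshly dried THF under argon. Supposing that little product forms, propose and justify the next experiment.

Model answer: Moisture is the usual suspect, but dried solvent, new activator and an argon atmosphere make it unlikely.

The untested assumption is that a preassembled fragment lasts long enough to be attached. When a fragment does not, the joining step gets the blame, and adjusting that step leaves the real loss untouched. Here the fragment is the nitroimidazolyl hydroxylamine, whose instability is known but unexplained. Screening activators would probably just waste protected acid.

The next experiment should bypass it by forming the hydroxamic acid before adding the mask. Treat the protected acid with carbonyldiimidazole and then hydroxylamine hydrochloride, and isolate the product. Deprotonate with sodium hydride (1.0–1.1 equivalents) in dry DMF at −5 °C for 20 minutes, on a small scale and without later heating, because runaway is possible. Add an equal amount of the strongly alkylating chloromethyl nitroimidazole and stir at room temperature for 18 hours. The expected yield of O-alkyl hydroxamate is about 70–85%.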